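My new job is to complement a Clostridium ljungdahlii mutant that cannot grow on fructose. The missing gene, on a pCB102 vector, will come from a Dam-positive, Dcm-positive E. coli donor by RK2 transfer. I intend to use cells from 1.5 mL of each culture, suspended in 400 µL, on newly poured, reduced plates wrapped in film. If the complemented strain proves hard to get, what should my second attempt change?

Donor methylation is the first thing colleagues will mention, but my recipient is C. ljungdahlii, in which Dam and Dcm make little difference.

What stands out is that I need a handover between neighbours, yet nothing in my setup keeps them neighbours. Where attachment is weak, free liquid gives partners room to separate before they finish. A surface that soaks up the liquid probably pins them together for long enough.

Here the handover is the plasmid, and the liquid is my 400 µL, lying on agar with little capacity to take it up, under a wrapping that slows its escape. Wet matings yield less in this species, and 1.5 mL supplies very few chances at an event of around two per million. Empty selection plates might then convince me that extra copies of the gene are harmful, and I could lose a month swapping promoters when delivery was at fault. I can't assume the size of the effect in my mutant, so I'll split one mixture between new and dried plates and compare transconjugants per recipient.

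The second attempt must be a dry, crowded mating. The plates will spend two days upside down and unsealed at 37 °C before being made anaerobic. For each mating I'll take 40 mL of mutant at OD600 0.2–0.3 and 40 mL of washed donor, bringing both down to a total near 100 µL. I'll spread this and incubate it anaerobically for 12–20 hours without film, so that it dries completely.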